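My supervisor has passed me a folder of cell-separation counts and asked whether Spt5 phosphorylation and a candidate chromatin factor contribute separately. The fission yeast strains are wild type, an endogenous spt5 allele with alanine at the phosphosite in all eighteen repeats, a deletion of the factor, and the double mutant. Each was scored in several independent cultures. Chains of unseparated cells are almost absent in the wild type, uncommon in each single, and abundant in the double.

I would distrust this synergy if the allele sat on a shortened array, since missing repeats would be a third mutation. But eighteen is the native number, so this is a true double mutant and I can analyze it normally. I'll take the single-mutant frequencies a and b and compare the double with a + b − ab for independence and max(a, b) for epistasis, with uncertainty across cultures. If it clearly exceeds both, I'll report synergy, which makes separate contributions plausible without proving them. These four strains are enough.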